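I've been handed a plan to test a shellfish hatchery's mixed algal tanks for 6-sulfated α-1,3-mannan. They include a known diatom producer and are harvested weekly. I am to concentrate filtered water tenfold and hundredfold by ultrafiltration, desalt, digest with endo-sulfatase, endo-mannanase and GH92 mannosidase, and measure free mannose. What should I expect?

Concentrating a mixture also concentrates anything that hampers its measurement, so signal needn't follow amount. In plasma mass spectrometry, some amino acid signals rise once most sodium is removed, probably because it suppressed ionisation.

I'd be enriching every alga's polymers. Diatom exudate can shut these enzymes down, possibly through other sulfated glycans, so I suspect both concentrates could read near zero despite containing mannan.

I'd call that inconclusive. I'll first enrich by anion exchange, trying a 1.35 M NaCl wash and 2.5 M elution, then desalt. Even working enzymes give mostly mannose-6-sulfate, so I need an exo-acting sulfatase before measuring mannose. Equal mannan spikes in sample and buffer should then give equal gains. If mine falls short, I'll purify further.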